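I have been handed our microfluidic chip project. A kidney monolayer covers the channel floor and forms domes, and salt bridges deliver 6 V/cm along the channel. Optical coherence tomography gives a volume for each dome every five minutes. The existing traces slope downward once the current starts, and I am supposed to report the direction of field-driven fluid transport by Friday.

These traces cannot settle it. My domes belong to a sheet that migrates in a field, which may open their rims and drain them despite inward transport. Tracking alone would only expose that problem. I need new runs with migration stalled by partial PI3K inhibition, titrating LY294002 from about 25 µM and remembering that silicone absorbs it. I will image the neighboring cells, keep only domes with stationary surroundings, and compare them with drug-treated shams. I expect inflation, even with the basal side inward. Since the drug might affect transport, I will claim only a direction.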